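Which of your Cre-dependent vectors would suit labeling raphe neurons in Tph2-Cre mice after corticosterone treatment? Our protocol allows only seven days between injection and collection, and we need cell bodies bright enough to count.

I don't supply vectors, but my pick would be a self-complementary AAV carrying Cre-dependent EGFP under a strong, compact promoter, such as an scAAV-CBh-DIO-EGFP design in AAV9 or AAV8. Self-complementary genomes bypass second-strand synthesis, giving you a good chance of countable somata at seven days. Ask Addgene or a vector core about availability, and check that the cassette fits the roughly 2.2 kb limit. Cre-dependent HSV is another option, labeling within about three days, though it may fade by seven.

If those require a slow custom order, use conventional AAV9-CAG-FLEX-EGFP with immunostaining. It normally takes about three weeks to express strongly, so expect to miss some weak cells at day seven.

1. For dorsal raphe, start with 300 to 500 nL of AAV at about 2 to 5 × 10^12 vg/mL, delivered at 50 to 100 nL/min. Angle the approach to avoid the sinus and aqueduct, and wait ten minutes before withdrawing.

2. Check whether your line is actually Tph2-CreER. If so, tamoxifen must act while the vector is present, which makes seven days considerably tighter.

3. Plan on anti-GFP staining with any vector, since it is the easiest way to gain brightness. Co-stain for TPH2, but count all labeled cells before classifying them.

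4. Pilot two or three mice at exactly seven days, plus a Cre-negative littermate to check leak. If permitted, a three-week AAV comparison will show how many cells you miss.

5. Include corticosterone and vehicle animals in the pilot. Glucocorticoids can alter Tph2 expression, and potentially Cre driven by it, so fewer labeled cells need not mean fewer neurons. However, cells that recently lost TPH2 may retain enough Cre for labeling, so inject promptly and don't automatically discard them as leak. Retention is uncertain in raphe, so stain for Cre and TPH2 at the injection time. More Cre-positive, TPH2-negative cells after treatment, with stable total Cre counts, suggests they remain accessible. Keep the virus lot and imaging settings identical, and count blind.

If labeling is still too faint or Cre is lost, ask whether the protocol can be amended to inject AAV before corticosterone, which gives more expression time and completes recombination before treatment. If you only need total serotonergic counts, TPH2 staining alone may suffice, provided treatment leaves it detectable. An Ai14 cross gives bright somata without surgery, although with constitutive Cre it also marks cells that expressed Cre during development.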